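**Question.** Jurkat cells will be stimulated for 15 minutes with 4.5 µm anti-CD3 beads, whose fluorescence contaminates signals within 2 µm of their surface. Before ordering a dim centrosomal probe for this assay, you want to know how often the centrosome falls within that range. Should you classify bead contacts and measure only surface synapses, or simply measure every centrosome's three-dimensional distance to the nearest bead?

**Model answer.** This resembles a polarization assay, in which the reference object may be moved by the cell being measured. A reference taken inside lies close to organelles by chance. Jurkat cells can efficiently engulf these beads, so short distances can be mistaken for movement toward a synapse.

That error requires an inference about why the distance is short, and none is being made here. A nearby bead contaminates the signal from either side of the membrane. Engulfed beads belong in the count, and excluding them could understate the interference. Take the second approach: collect z-stacks, measure every cell, and report the fraction within 2 µm.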